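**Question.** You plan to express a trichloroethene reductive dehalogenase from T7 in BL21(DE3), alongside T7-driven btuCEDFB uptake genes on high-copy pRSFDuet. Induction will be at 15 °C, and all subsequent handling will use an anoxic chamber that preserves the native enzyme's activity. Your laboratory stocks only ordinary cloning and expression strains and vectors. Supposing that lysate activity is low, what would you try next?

**Model answer.** Oxygen is an unlikely culprit, because the chamber keeps the native enzyme active.

The choice of host rests on the belief that an accessory does nothing without its dedicated driver. Yet undriven systems often work faintly, and sheer numbers can make that sufficient. Bacteria deprived of a precursor for their colicin N receptor still leak potassium when exposed to this antibacterial protein, possibly because a fraction of a plentiful receptor remains.

Here the plentiful item is the plasmid, whose background transcription may supply enough transporter. Insisting on T7 polymerase would needlessly exclude better hosts.

I would move the dehalogenase under trc in DH5α and retain the helper. On limited evidence, this host can outperform BL21(DE3) even with native uptake, and the helper roughly doubles cobalt loading and activity there. I would supply 1 µM hydroxocobalamin, iron and cysteine, and induce with 1 mM IPTG. I would then compare hosts carrying identical plasmids, and helper against empty vector, by product per amount of cells.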